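When does a reassuring control prove nothing? TPEN is used to remove zinc from cells, and adding zinc cancels its effects. But TPEN also captures copper, and added zinc prevents that as well. The rescue succeeds whichever metal matters, so copper needs its own test.

Likewise, JNJ303 lengthens the zebrafish cardiac action potential, just as a potassium channel blocker should. Yet it scarcely blocks the intended channel in this fish, and probably acts elsewhere. In each case, the expected observation conceals an unexpected action.

Exercise.

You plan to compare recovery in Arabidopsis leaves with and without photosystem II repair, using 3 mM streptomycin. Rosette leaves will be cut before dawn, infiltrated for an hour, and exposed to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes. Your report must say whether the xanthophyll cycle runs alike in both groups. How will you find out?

Solution. The claim is that a drug spares a process beside its target. Such claims fail when the check would look the same either way. Matching Fv/Fm would be your zinc rescue, and epoxidation your unmeasured copper. You would declare the cycle normal and underestimate the zeaxanthin left in treated leaves.

Streptomycin slows epoxidation under these conditions without making Fv/Fm worse, although the epoxidase is nuclear-encoded. Whereas TPEN binds copper itself, streptomycin doesn't inhibit epoxidation in isolated thylakoids. It may act through blocked repair, so test whole leaves.

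Freeze both groups before exposure, at its end, and during four hours at 10–20 µmol photons m⁻² s⁻¹. Measure violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by HPLC, and plot 100 × (Z + 0.5A)/(V + A + Z). Expect similar peaks and a modestly slower fall with streptomycin, and replicate enough to detect about ten points.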